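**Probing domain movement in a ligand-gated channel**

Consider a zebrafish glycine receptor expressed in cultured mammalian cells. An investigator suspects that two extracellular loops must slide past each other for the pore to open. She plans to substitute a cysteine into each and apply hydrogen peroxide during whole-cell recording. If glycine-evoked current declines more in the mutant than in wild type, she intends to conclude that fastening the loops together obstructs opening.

That conclusion assumes that neither cysteine makes the receptor more vulnerable by itself. The assumption can fail: in epithelial sodium channels expressed in oocytes, a solitary engineered cysteine can add substantial peroxide inhibition that DTT does not reverse. For another receptor in another cell type, each site's sensitivity should be treated as unknown.

The experiment therefore needs four constructs, namely wild type, each single mutant and the double mutant. Once responses are stable, each receives 0.045% peroxide for 3 minutes, a 1-minute wash and fresh 10 mM DTT for 2 minutes. Responses after oxidation and after reduction are expressed as fractions of baseline. Peroxide remains suitable when neither single mutant shows DTT-resistant loss beyond wild type.

When either does, the first alternative to try is 1 µM copper sulfate for 40 seconds, followed by washing and 1 minute of 10 mM DTT. The investigator should apply this to fresh cells expressing each construct, and describe the loops as linked only if inhibition requires both substitutions, outlasts the copper application and its washout, and is undone by DTT.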